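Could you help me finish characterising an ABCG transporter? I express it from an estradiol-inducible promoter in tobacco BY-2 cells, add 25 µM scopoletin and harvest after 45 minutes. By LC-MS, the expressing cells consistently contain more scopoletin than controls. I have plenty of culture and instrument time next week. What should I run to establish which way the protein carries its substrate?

A scopoletin peak like yours is what remains after entry, exit and metabolism have all acted. BY-2 cells readily attach sugars to coumarins, so much of what they hold can appear at other masses. An exporter can shrink this hidden stock while raising free scopoletin, which makes it resemble an importer. I would spend the week as follows.

1. Run fed and unfed controls to locate derivatives, looking for gains of 162.053 Da per hexose.
2. Feed density-matched cultures, giving estradiol to the controls too. Filter them and freeze cells and filtrate at once.
3. Extract the cells in acidified methanol. Measure scopoletin plus conjugates in both fractions, calibrating the glucoside with scopolin. This is the step that could reverse your conclusion.
4. Total the moles in cells (C) and filtrate (M). Confirm that (C + M)/dose is comparable across cultures, then calculate C/(C + M).

If expression lowers that fraction and enriches the filtrate, report net export. The opposite pattern supports import. Neither outcome tells you whether scopoletin or scopolin is the form carried.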